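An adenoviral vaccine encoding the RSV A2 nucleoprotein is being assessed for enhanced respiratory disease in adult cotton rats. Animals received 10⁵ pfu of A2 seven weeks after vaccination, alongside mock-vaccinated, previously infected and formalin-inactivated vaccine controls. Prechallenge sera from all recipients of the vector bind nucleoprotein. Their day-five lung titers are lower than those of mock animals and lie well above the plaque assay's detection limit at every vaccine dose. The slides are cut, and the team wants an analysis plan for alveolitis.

A lung says most about vaccine-enhanced disease when the animal has responded to the vaccine and also supports viral replication. The design follows from how often those events coincide.

Let s be the fraction that seroconverts, and b the fraction of seroconverters with culturable lung virus. Among N vaccinated animals, the expected informative number is N × s × b.

For a potent prefusion F vector facing its matched strain, b is near zero, because almost any antibody response comes with lung protection. Cutting the vaccine dose mostly reduces s. Raising the inoculum tenfold barely moves b and tends to increase background alveolitis. That case calls for a mismatched strain, such as B Wash 18537 at 10⁵ pfu, combined with a vaccine dose at which only about three quarters seroconvert.

Here, every recipient has binding antibodies and countable lung virus. This fits the antigen, since antibodies to the internal nucleoprotein do not neutralize. Both s and b equal one, so the informative number is N. The matched challenge is adequate, and the ordinary analysis applies.

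1. Have the slides scored blind on a single scale, so that knowledge of treatment cannot shift the grades.
2. Verify that the formalin-inactivated group has significantly more alveolitis than the mock-vaccinated and previously infected groups. Otherwise the experiment has not shown that it can detect enhancement.
3. Keep the dose groups as assigned. All their members are seropositive and infected, so there is no mixture of categories to separate.
4. Compare each dose group with all three controls, using a rank-based test suited to ordinal scores and allowing for multiple comparisons.
5. Report the size and uncertainty of each difference beside the lung titers, including any modest rise over the negative controls.

The conclusion will apply to this vaccine in adult cotton rats. A favorable one cannot rule out risk in infants.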